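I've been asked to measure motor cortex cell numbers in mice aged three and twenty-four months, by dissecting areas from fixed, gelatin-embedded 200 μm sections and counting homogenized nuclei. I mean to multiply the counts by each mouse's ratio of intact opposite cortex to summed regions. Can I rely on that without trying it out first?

No. The shortfall of a quarter to a third is known for young males, and the ratio has no independent validation. If my intact side includes extra tissue, I'd inflate the motor counts. In a few pairs at each age, I'll match outlines and add the sectioned side's white matter and trimmings to the sum of all cortical regions. With no gap, I'll leave the counts alone. If the additions close it, I'll correct only for missed gray matter. If it consistently remains, I'll apply each mouse's matched ratio before averaging and report the raw counts too.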